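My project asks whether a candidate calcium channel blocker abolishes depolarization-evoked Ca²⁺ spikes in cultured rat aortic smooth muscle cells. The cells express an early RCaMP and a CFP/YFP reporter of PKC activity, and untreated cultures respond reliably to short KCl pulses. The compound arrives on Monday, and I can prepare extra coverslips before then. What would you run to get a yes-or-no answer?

Use the extra coverslips to co-express RCaMP and YC-Nano50, without the PKC reporter, whose fluorophores YC-Nano50 shares. A partial block could leave spikes too small for RCaMP, with its roughly micromolar Kd, yet visible to a sensor with a Kd around 50 nM. In MIN6 cells given KCl, RCaMP can look silent under H89 despite continuing spikes. Evidence beyond that setting is lacking here, so let the paired indicators test it in muscle.

Put both kinds of coverslip through the same pulse schedule, with and without blocker. Apply it beforehand and keep it in all washes. Express red intensity and the background-subtracted yellow/cyan ratio relative to baseline, checking that both Ca²⁺ sensors catch each untreated pulse.

Your answer comes from YC-Nano50. Rises that follow KCl, recover, and exceed buffer-only exchanges mean spikes survive in these parallel cells, though possibly smaller. If both sensors stay level, raise Ca²⁺ with ionomycin at the end to confirm that YC-Nano50 had room to rise from rest. Only then report no detectable spikes.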